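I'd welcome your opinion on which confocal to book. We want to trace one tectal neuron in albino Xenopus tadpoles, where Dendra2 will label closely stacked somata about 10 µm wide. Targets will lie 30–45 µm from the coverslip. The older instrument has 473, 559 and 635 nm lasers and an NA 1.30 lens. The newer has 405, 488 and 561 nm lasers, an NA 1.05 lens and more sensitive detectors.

Think first about what else lies in the beam. Wherever a light-sensitive label fills several layers, a single activating wavelength tends to write through them, and better detection can't undo that.

On the newer instrument you would convert with 405 nm light, and I'd expect neighbours above and below to redden. Their branches could then be drawn as part of one oversized arbor.

Book the older one, because it can do primed conversion as it stands, with no beam-separating optics. Set 473 nm to 2–4 µW and 635 nm about 500 times higher at the sample. With both on, sweep a 4–5 µm circle in the soma at about 2 µs per pixel for up to a minute. The need for two colours probably accounts for the thin converted zone, around 4–8 µm in gels.

The evidence in animals is limited to example zebrafish neurons, so try spare tadpoles first. Side views should show a single red soma, and if they do, allow 2–4 hours for its branches to fill.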